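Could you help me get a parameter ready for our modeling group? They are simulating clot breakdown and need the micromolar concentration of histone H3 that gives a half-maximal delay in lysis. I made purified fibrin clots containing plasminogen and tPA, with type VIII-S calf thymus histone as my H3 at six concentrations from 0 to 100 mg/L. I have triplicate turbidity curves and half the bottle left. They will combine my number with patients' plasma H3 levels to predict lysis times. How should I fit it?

These curves can give you a parameter for mixed core histones, but the H3 parameter needs a new experiment. Type VIII-S is called arginine-rich for its amino acid content. H4 is arginine-rich too, and core histones co-purify, so expect mainly H4 and H2 variants with little H3. Dividing your doses by the mass of H3 would overstate its concentration by 1/f, where f is its mass fraction. If f were 0.1, the model would inherit a tenfold dose error, along with effects that other histones may have caused.

1. Repeat the titration with recombinant or individually purified H3, including histone-free clots. This matters most, since no correction factor can reveal which protein in a mixture delayed lysis.

2. Fit lysis delay against concentration, using mg/L divided by 15.3 to obtain µM. Send the modelers the half-maximal value only if the response approaches a plateau, and tell them it comes from purified fibrin.

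3. Fit your existing curves separately in mg/L. Label them as mixed core histones and give the lot number.

4. Submit some leftover powder for tryptic LC-MS/MS, with variants grouped by family and shared peptides counted once. Low H3 would not mean the digest failed. The expected composition rests on one laboratory's work, so your own measurement takes priority.

5. Confirm it by 15% SDS-PAGE or quantitative immunoblotting against purified standards. Trypsin cuts H3 into short pieces that can be undercounted.

6. If you then need component concentrations, use µM = mass fraction × total mg/L ÷ kDa. Take 15.3 for H3, 11.3 for H4, and about 14 for H2A or H2B.

Even if the old and new turbidity curves look alike, that will not show that the powder is H3. Its effects on turbidity and fiber thickness are too inconsistent to identify it.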